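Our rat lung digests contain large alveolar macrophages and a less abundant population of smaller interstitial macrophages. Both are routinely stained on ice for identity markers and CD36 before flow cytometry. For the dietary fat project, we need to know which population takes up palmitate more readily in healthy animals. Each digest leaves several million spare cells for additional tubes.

Most people would first pick the bigger, CD36-brighter population. That fails in naive mouse peritoneum, where small, dimmer MHCII+CD206+ macrophages take up more than residents, and MHCII-high cells gain surface CD36 on warming. Whether rat lung behaves similarly needs testing.

1. Measure uptake itself, because this settles the order. Incubate one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red for 20 minutes at 37 °C.
2. Remove free probe with two cold BSA washes, add viability and identity stains, and run immediately. Pair populations by rat to control for animal variation.
3. Stain CD36 after 20 minutes on ice or at 37 °C. For each population, calculate (warm − background)/(cold − background). A result above one suggests that the routine stain misses available receptor.
4. Cross-check intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, because these point the right way in mouse peritoneum. Treat them as guides here, since enzyme abundance and mitochondrial activity can diverge.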